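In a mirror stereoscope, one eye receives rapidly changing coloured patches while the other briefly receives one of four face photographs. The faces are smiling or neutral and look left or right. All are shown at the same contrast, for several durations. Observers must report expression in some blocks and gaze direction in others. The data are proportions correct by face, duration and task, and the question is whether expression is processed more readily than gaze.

Start with a single trial. Suppose a face either escapes suppression and is classified correctly, or stays unseen and prompts a guess. Let neutral faces escape with probability a and smiling faces with probability b, which may be higher because of their bright teeth. Let c be the proportion of unseen trials answered "neutral".

Neutral faces then score a + (1 − a)c, and smiling faces score b + (1 − b)(1 − c). Averaging gives:

Expression accuracy = 0.5 + (a + b)/4 + (c − 0.5)(b − a)/2.

Each gaze category contains one face of each expression, so its visibility is (a + b)/2 and the last term vanishes. With hypothetical values a = 0.3, b = 0.8 and c = 0.9, expression scores 87.5% and gaze 77.5%, although processing is identical. Calibrating mean accuracy leaves b − a uncontrolled. Since observers choose c, the experimenter must shrink b − a, as follows.

1. Run a face/no-face pilot under the same patches, with 50% blanks and all faces interleaved over durations from chance to ceiling.
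2. Compute d′ = z(hit rate) − z(false-alarm rate) per observer, face and duration, sharing the blanks and bootstrapping intervals.
3. Compare faces at middle durations, because the extremes compress differences.
4. Adjust each photograph's contrast and retest until the largest possible gain, |b − a|/4, is small beside the expected effect.
5. Fix these contrasts for both tasks, choose common durations off floor and ceiling, and retain a detection block.

The same reasoning supplies the analysis. Write visibility at duration t as s = 1 − exp(−(t/α)^β), with a common β, and accuracy as s + (1 − s)g, where g is the task's chance of guessing that face's answer. Give blanks a separate curve. For each observer, compare α per face against α per task using AICc. A win for faces means the gap need not reflect processing.

The algebra assumes all-or-none seeing, and the matching has not been validated, so examine errors face by face. Equal detection also does not equate the features that expression and gaze require.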